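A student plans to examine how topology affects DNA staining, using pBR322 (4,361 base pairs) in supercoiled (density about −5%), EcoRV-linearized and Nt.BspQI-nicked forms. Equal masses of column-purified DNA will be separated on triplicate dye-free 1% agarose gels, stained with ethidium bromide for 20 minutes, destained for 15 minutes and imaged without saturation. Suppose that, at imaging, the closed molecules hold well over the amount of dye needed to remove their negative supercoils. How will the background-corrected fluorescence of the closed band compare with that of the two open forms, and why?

The closed band will be dimmer than the linear and nicked bands, which should be about equally bright.

Each intercalated ethidium unwinds DNA by about 26°. This initially relieves negative supercoiling, but beyond relaxation it forces positive supercoils into a closed circle, opposing further binding. Linear and nicked molecules rotate freely, so they bind more dye per unit mass.

Could this be peculiar to pBR322? All three forms share its length and sequence, and the strain depends on dye bound per base pair, so another ordinary plasmid at this superhelical density would behave similarly. The weaker fluorescence reflects the closed topology.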